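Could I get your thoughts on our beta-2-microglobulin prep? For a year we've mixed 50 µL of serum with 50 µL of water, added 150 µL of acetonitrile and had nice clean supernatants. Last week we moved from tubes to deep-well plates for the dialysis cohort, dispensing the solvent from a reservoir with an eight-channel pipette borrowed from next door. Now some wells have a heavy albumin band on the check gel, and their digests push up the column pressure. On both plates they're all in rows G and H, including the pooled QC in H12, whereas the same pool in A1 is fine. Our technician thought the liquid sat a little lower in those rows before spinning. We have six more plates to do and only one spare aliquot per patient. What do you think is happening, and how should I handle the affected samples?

The borrowed pipette is probably underdelivering on channels G and H, leaving too little acetonitrile to precipitate the albumin. Weigh each channel's delivery and watch for dripping. For the remaining plates, use a verified pipette with well-seated, prewetted tips.

Stop injecting the affected digests, flush the column and replace any guard. Treat all G and H samples as suspect, since solvent strength also affects recovery.

Save the spares while you test a rescue on deliberately underdosed pool. For unsampled mixtures, top up to 250 µL with acetonitrile, mix and respin. For leftover supernatant, scale the estimated shortfall to the fraction remaining. Rescue the patient samples if the test's beta-2-microglobulin result matches normally prepared QC. If it doesn't, volumes are uncertain or only digests remain, use the spares once QC passes in all eight rows.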